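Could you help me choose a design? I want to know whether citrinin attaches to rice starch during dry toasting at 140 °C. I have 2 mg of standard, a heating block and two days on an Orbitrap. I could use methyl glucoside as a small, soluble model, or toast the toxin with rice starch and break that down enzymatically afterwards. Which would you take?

Your first option gains convenience by swapping out one reactant. Such swaps can change which reaction wins, so an empty result may say nothing about the original.

Here the replacement, methyl glucoside, is known to use up citrinin while yielding hardly any recognisable conjugate. That behaviour is unexplained, and could lead you to rule out binding wrongly.

Take the second route. Soluble starch gives conjugates, and I suspect rice starch will, so run both to check, with toxin-free blanks and citrinin alone. Heat 200 µg citrinin per 100 mg starch for an hour, add 2 mL water and 100 µL heat-stable α-amylase, and digest at 95 °C for 30 minutes. Expect almost no intact ester. Search within 5 ppm for products lacking both water and CO₂, at m/z 369.1544 and, with a second glucose, 531.2072.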